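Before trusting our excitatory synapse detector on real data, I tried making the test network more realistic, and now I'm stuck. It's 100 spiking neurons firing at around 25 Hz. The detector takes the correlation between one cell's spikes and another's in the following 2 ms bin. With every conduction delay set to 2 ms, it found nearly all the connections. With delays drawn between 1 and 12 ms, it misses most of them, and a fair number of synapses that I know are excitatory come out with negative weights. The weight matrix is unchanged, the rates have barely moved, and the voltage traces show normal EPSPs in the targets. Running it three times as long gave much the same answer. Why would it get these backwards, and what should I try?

Your detector is looking before most of the spikes have arrived. A synapse with an 8 ms delay produces its peak at 8 ms or slightly later, outside your window.

The negative weights probably come from the source cell's refractoriness. If it fires now, it is unlikely to have fired in the preceding few milliseconds, so during your window a long-delay target gets less excitation from it than average. Network oscillations or fast inhibition can also put a trough there. These effects are systematic, so longer runs won't remove them.

1. Plot cross-correlograms for a few reversed synapses, with 1 ms bins over ±30 ms. A peak just after the true delay, preceded by a dip resembling the source's autocorrelogram, supports refractoriness. Ripples that also appear in unconnected pairs indicate a network rhythm.
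2. Scan lags from 1 to 15 ms and score each pair by its largest positive excess in a sliding 2 ms window. One wide window would mix the peak with the dips.
3. Set the threshold using surrogates jittered by about ±5 ms, taking the same maximum over lags, since scanning creates more chance peaks.
4. Plot recovered lags against true delays. They should agree apart from a small offset for EPSP rise time.

If errors persist, fit a Poisson GLM with spike history and coupling filters covering 20 ms, which accounts for refractoriness and input from the other cells.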